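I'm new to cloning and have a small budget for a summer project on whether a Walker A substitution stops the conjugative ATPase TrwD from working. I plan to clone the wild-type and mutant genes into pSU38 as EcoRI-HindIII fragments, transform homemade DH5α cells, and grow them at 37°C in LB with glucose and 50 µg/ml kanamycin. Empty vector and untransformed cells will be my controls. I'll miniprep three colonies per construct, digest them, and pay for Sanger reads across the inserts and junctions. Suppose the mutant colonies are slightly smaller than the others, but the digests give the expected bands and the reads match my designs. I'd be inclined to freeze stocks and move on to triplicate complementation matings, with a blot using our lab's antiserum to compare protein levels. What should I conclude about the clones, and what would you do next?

With those results, you could conclude that you have the clones you designed. The trwD gene is only about 1.1 kb, so good Sanger reads of 700 to 800 bases from each end overlap comfortably. That leaves nowhere in the insert for a second mutation to hide, and the digests make a large rearrangement unlikely.

The smaller colonies could mean that the mutant protein is a mild burden, although colony size also varies with crowding and position on the plate. The risk with a burden is that cells which have inactivated the gene take over. I think that is unlikely here. pSU38 sits at roughly 10 to 20 copies per cell, glucose keeps its lac promoter turned down, and your minipreps would have been through some thirty generations while still giving the intended sequence. Serious toxicity would more probably show up as very few transformants or as damaged inserts.

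Nor is slightly slower growth likely to mimic a loss of function. Even a 10% longer doubling time changes donor numbers by only about 10 to 25% over a mating of an hour or two, and expressing transfer per donor absorbs much of that. Losing TrwD activity should lower transfer by orders of magnitude, which triplicates will easily resolve. A more plausible way to be misled is that the substitution destabilises the protein, so that transfer fails because little TrwD is present. Your blot already addresses that.

I would freeze the stocks and go on to the matings and blot as planned, with nothing added. If the wild-type clone restores transfer to your trwD-deficient donor, while the mutant stays near the empty vector despite similar protein levels, you will have good evidence that the substitution stops TrwD from working in conjugation.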